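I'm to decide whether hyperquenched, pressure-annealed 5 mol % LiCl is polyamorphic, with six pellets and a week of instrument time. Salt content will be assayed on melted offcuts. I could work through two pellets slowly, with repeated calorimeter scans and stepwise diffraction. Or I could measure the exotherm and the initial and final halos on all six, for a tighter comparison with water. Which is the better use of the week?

A change in concentration during spraying would be the standard worry, but the assay will tell me what I have. The real difference is that the second option measures only the overall change. Replication can't choose between explanations that predict the same totals, and a compressed glass settling back can match a true transition in both expansion and heat release.

At 5 mol % I'm inside the interval, 4.3 to 5.8, where polyamorphism seems to disappear for this preparation. Beyond it the glass can still look like water, probably because it unfreezes at almost the same temperature. Six matching pellets could make me confidently wrong. That boundary is thinly supported and other labs' results are mixed, so I need a direct check.

I'll take the slow route. I'll heat at 30 K/min just past the exotherm, hold at 128 K for 30 minutes, cool and rescan. If the dense glass has its own glass transition near 120 K, I'll favor polyamorphism, whatever the rescan's size. If both scans show one large step at 140–142 K, as concentrated LiCl does, I'll favor relaxation. Diffraction every 2 K must agree before I write either down.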